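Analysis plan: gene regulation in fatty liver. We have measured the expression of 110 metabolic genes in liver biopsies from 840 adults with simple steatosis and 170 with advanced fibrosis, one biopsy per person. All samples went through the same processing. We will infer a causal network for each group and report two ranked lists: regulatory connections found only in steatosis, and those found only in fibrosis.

Each list will have its own resampling scheme. Comparing two single fits would mislabel weak shared edges that only 840 biopsies can reveal.

We will fit networks to three sets of resamples and record the fraction containing each edge:

- A comes from draws of 840 steatosis biopsies with replacement.
- B comes from draws of 170 fibrosis biopsies with replacement.
- C comes from draws of 170 steatosis biopsies without replacement.

Steatosis-only edges will be ranked by A − B, because downsampling usually sacrifices more real signal than it removes bias. Fibrosis-only edges will be ranked by B − C. Here, matching tends to lower the subtracted frequency without costing power in fibrosis, and generally ties or improves the area under the ROC curve (AUROC).

Beforehand, we will simulate plausible network pairs at our sample sizes. AUROC and precision-recall area, computed in each direction for adjacencies and oriented edges, will check the schemes and decide between the PC and FGES algorithms. Cutoffs will maximize simulated F1. We will report scores as heuristic, since weak shared edges may still appear steatosis-only.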